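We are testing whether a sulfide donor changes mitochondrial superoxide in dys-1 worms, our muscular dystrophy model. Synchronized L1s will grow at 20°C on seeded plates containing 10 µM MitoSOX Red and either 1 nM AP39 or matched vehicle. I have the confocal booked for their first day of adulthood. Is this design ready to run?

Yes, go ahead with the shared plates. Combining treatment and dye becomes a problem when the compound quenches the probe, as sodium GYY4137 can at 100 µM, making worms look falsely low in superoxide. Your donor is AP39 at 1 nM, within the range of 100 pM to 100 nM where it appears compatible with MitoSOX. You can expose the animals to both from L1 without adding a separate staining stage.

Calculate the dye concentration over the total plate volume, prepare both groups from the same stock, and keep the plates dark. Grow some worms without dye to establish autofluorescence. When the animals reach young adulthood, move them for one hour to seeded plates containing neither reagent so that dye clears from the gut.

Use the same confocal settings throughout, and quantify the terminal pharyngeal bulb from raw images. As in any MitoSOX experiment, measure membrane potential alongside, because depolarization reduces uptake. If the signal falls, support that finding with an independent redox measurement.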